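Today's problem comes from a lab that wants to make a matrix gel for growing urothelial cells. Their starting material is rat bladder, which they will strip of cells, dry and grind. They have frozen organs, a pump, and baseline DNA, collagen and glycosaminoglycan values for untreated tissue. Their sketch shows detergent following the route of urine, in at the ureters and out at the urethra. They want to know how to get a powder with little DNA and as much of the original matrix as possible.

I would have them snip off the apex, the tip of the dome, and let the detergent run straight out there. If the organ swells, they should clear or widen the hole. You might expect stretching to help detergent soak in. But expect a filled bladder to hold two or three times more DNA, with a thinner wall and half or more of its collagen and glycosaminoglycans gone. Free drainage largely preserves both. Pressure and stagnant fluid are the suspected causes, though that is unproven, so assay a first batch against untreated tissue.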